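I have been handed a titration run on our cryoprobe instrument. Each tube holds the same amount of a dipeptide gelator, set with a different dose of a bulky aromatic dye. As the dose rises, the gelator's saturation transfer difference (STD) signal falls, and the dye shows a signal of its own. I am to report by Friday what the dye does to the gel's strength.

Writing "displacement, therefore weaker" could get the direction wrong. Fibres have no fixed number of sites, so even a bulky, exchanging dye may help build them. Gelator STD can fall whether stiffness rises, holds or drops.

For each dose, I will measure dissolved gelator by fully relaxed proton NMR against a coaxial standard: solid fraction = 1 − visible/total. I also need wet-gel carbon-13 cross-polarisation magic angle spinning spectra. Broad dye peaks with more solid gelator would make stiffening plausible, while more dissolved gelator would suggest softening. Rheology must confirm either.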